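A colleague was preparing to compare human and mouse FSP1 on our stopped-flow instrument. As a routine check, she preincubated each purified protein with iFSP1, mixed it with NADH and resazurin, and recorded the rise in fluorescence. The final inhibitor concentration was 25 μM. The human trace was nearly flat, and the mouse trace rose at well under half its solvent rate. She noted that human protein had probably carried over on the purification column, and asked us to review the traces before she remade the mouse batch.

Traces like these arise when the dose exceeds the IC50 of both enzymes. The human specificity of iFSP1 holds in cells, but purified mouse FSP1 is half inhibited at around 13 μM in resazurin assays, compared with around 0.33 μM for human. Pure mouse protein would therefore retain about a third of its rate here, and the traces do not establish carryover.

She should keep the batch and calibrate on this instrument, since those potencies are thinly replicated and may depend on conditions. Using a verified lot of each species, she should span 0.01–100 μM after mixing, where soluble, with substrates and preincubation held constant. Initial slopes, corrected for the blank and divided by the solvent slope, should be fitted to 1/[1 + ([I]/IC50)^h].

She should then retest at the geometric mean of the fitted IC50 values, likely about 2 μM, where mouse protein should keep most of its activity and human protein little. Separate days of reference runs will supply the limits. A batch outside the mouse range warrants full titration or intact mass.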